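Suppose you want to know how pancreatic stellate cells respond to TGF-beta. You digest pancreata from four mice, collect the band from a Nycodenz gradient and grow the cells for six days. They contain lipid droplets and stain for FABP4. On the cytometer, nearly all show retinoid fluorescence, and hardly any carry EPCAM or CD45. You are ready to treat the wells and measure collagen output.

First, find out what is in those wells. Mesothelial cells from the pancreatic surface can follow stellate cells through the gradient and pass every check you just made. They might be a third of your culture, although evidence for that figure is thin, so count your own. Co-stain for GPM6A, marking mesothelium, and SCA1, marking stellate-type fibroblasts, and score both against all nuclei. Confirm by qPCR, comparing mesothelial Msln and Upk1b with fibroblast Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells and recheck them before adding TGF-beta.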